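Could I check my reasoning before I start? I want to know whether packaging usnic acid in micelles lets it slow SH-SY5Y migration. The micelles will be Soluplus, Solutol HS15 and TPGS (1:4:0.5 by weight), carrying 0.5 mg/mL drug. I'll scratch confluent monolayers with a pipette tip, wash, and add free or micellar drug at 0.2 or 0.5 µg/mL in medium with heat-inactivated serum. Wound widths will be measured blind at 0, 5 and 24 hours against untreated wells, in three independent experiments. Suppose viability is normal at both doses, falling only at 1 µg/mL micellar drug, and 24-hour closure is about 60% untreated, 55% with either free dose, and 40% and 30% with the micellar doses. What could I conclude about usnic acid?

Closure falls from 60% to 40% and 30% with the micelles, while free drug does little, and normal viability argues against simple killing. But those wells receive both drug and surfactants, and the untreated wells receive neither. Could the carrier do this alone? If the stock holds a few percent polymer, your thousandfold dilution leaves roughly tens of micrograms per millilitre, far more than the drug. TPGS and Solutol can alter membranes, and TPGS can affect mitochondria, so they could plausibly slow movement or division without killing. The dose response doesn't help, because carrier rises in step with drug, and the toxicity at 1 µg/mL could come from either.

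I'd add empty micelles at each matching dilution, in both the scratch and viability assays. Loaded micelles would need to slow closure more than those do, ideally with division blocked so that closure reflects migration.

As planned, you could conclude that the loaded formulation slows wound closure, but you couldn't attribute that to usnic acid.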